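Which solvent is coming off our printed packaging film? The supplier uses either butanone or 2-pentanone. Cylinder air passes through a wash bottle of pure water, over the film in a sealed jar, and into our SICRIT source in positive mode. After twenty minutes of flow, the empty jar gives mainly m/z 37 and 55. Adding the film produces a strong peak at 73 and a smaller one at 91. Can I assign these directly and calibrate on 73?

Read 73 as protonated butanone and 91 as its hydrate, and calibrate in the usual way.

Direct assignment becomes unsafe when cylinder gas reaches a closed inlet with only a few ppm of water. The main reagent can then be m/z 29, probably N₂H⁺, instead of protonated water. Ionisation is still mainly by proton transfer, despite the presence of NO⁺, but it releases roughly 320–350 kJ/mol. Small ketones then fragment almost completely, and a full scan looks like a collision-induced spectrum of MH⁺.

Your air goes through water before it reaches the sample, and the blank shows the resulting clusters at 37 and 55. H₃O⁺ releases only about 120–150 kJ/mol on protonating a small ketone, and its hydrates release less, so the molecules largely survive. You can proceed as follows.

1. Keep the flow, water level, bottle temperature and source settings steady, since the response depends on humidity. Your twenty-minute wait is a reasonable equilibration period.
2. Subtract the empty-jar blank. This matters because a larger water cluster can also appear at 73.
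3. Assign the masses. Butanone has a nominal mass of 72, giving MH⁺ at 73 and its hydrate at 91. For 2-pentanone you would expect 87 and 105.
4. Run a butanone standard through the same jar and confirm that it gives the same pair. Mass alone cannot exclude an isomer, but it does separate your two candidates.
5. Prepare several known vapour concentrations in the same humidified air, covering the sample's response. Plot the blank-corrected signal at 73 against concentration, and read the sample from the linear range.
6. Repeat a blank and a middle standard at the end to check for carryover and drift.

There is no reason here to reinterpret your peaks as fragments or to change the gas supply.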